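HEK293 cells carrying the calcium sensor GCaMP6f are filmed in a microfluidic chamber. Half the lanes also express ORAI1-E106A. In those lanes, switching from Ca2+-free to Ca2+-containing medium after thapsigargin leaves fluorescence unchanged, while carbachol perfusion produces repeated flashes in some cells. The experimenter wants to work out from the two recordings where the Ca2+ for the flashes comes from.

Suppose each spike expels an amount q of Ca2+ from the cell. Sustaining frequency f requires average influx J = qf. Add-back reveals influx only above a detection limit D, so a flat trace establishes just J < D. When most Ca2+ is recycled, qf can lie below D, and invisible entry could sustain spiking. At J = 0, stores instead run down.

This explanation is inferred, so test it. Perfuse carbachol over mutant and control lanes with and without 5 µM Gd3+. Mutant spiking that outlasts blocked controls and stops in Gd3+ indicates incomplete block.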